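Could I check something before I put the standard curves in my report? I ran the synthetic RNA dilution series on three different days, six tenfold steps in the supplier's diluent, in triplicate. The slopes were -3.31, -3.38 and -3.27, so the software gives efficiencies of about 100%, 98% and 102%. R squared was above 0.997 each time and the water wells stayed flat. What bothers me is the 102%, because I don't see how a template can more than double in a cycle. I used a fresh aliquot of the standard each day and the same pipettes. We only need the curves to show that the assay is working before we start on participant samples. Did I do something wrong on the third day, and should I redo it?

You did nothing wrong, and there's no need to redo it. All three curves sit comfortably within the usual acceptable range of 90 to 110%, with excellent linearity and clean water wells.

You're right that a template can't more than double each cycle, but the efficiency is an estimate from a fitted slope, so it scatters on both sides of the true value. Perfect doubling gives -3.32. Your -3.27 differs by 0.05 cycles per tenfold step, or just a quarter of a cycle across the whole series, which ordinary pipetting variation easily explains.

Report all three as they are. You could write, "Three independent six-point standard curves, each run in triplicate, gave efficiencies of 98 to 102% (slopes -3.27 to -3.38, R² > 0.997), with no amplification in no-template controls." Add the concentration range you tested, and go ahead with the participant samples.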